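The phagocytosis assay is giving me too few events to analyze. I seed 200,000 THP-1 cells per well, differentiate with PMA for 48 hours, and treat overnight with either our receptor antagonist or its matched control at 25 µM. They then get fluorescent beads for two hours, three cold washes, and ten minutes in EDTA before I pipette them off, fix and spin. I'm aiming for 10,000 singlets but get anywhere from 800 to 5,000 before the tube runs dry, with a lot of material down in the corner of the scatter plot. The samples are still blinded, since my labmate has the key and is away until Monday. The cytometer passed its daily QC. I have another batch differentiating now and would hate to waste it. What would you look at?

I'd look at the harvest first, since PMA-treated THP-1 cells often resist ten minutes of EDTA. Inspect wells before washing, after washing and after lifting.

If cells remain attached, use Accutase for 15 to 20 minutes at 37°C, as hard pipetting makes debris. If they wash away, wash more gently. If they're already dying, suspect either compound at 25 µM, including the control. Counts splitting into two clusters would hint at that without unblinding.

For this batch, add vehicle-only wells, both compounds at 5 µM and a fixable viability dye. Pool duplicate wells and spin at 500 g for five minutes in buffer with BSA, since fixed cells are easily lost. Trial the harvest on a spare well, and if recovery stays poor, image uptake in the plate.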